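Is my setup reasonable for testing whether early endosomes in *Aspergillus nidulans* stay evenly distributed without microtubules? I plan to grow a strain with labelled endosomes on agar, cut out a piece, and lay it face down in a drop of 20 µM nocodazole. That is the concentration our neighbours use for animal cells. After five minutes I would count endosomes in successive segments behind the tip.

The face-down agar block is what catches my eye. Mounted that way, *Podospora anserina* keeps bundles through 175 µM nocodazole and loses nearly all at 350 µM, going by unmeasured images. The agar might contribute, but nobody can promise the same for *Aspergillus*, and results depend on the lab, so check yours. Add a tubulin reporter and compare 30, 100, 175 and 350 µM on your blocks, with DMSO-matched controls. Otherwise, an unchanged distribution could simply reflect intact tracks. Take the lowest dose that works, and count endosomes only in hyphae that have lost their bundles.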